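Soaking germinated gourd seeds in Agrobacterium is meant to deliver a gene-silencing vector. A fairly dilute suspension works best. At the density customary for leaves, far fewer seedlings are silenced, possibly because the bacterial load stresses them.

Yeast can be engineered to destroy a chosen protein when given auxin. Very abundant auxin receptor can leave more target than a moderate supply, possibly by occupying target and disposal machinery separately. Both methods lose output when an essential ingredient is oversupplied.

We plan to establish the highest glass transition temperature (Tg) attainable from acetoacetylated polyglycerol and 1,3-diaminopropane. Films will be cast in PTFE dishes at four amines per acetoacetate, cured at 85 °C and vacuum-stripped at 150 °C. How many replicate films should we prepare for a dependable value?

This plan also relies on one generous dose, which may lie beyond the useful peak. Diamine corresponds to the bacteria or receptor, and Tg to their output, so replicates would agree on an underestimate.

The chemistry is particular to this system. Surplus diaminopropane, attached at one end, probably closes onto its own enamine as a six-membered aminal, which links nothing and survives stripping.

1. Cast films at 1.0, 1.2, 1.5, 2.0 and 2.5 amines per acetoacetate.
2. Include a long ether diamine series, which should plateau.
3. Check swelling, since nitrogen content can look stoichiometric despite a lowered Tg.
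4. Replicate at the maximum, expected near 1.2, starting with three independent films.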